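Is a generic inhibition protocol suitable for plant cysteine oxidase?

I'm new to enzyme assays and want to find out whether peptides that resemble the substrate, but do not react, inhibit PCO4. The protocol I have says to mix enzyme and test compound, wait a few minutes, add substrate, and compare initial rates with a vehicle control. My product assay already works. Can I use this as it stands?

Giving the compound a head start is customary because it catches slow binders, but with these peptides it can reverse your answer. PCO4 that has waited with an unreactive mimic may work several times faster, making an inhibitory peptide seem activating. Binding is thought to leave it in a more active shape, which never happens in the vehicle tube.

Premix the candidate with substrate and add enzyme last. Treat a six-minute enzyme–candidate incubation as a second experiment. Include vehicle and an unrelated peptide in each, fit the linear part of each time course, and divide by the appropriate vehicle rate.

Pick inhibitors from the enzyme-last experiment, requiring a ratio below one by more than your controls vary, and titrate them in that same order. A ratio around one still allows binding. If the head start increases the ratio, priming is plausible, whereas a decrease suggests slow inhibition.

The evidence is narrow, so for another plant cysteine oxidase, test a few peptides both ways. If the answers match, preincubation is reasonable.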